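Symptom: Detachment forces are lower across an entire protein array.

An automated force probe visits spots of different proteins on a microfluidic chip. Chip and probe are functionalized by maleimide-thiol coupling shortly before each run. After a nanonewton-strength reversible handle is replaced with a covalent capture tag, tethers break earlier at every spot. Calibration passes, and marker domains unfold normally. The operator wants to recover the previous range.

**Likely cause:** The anchors have lost their mechanical conditioning. Reversible capture repeatedly stretches the probe's adducts, encouraging hydrolysis to the stronger, ring-opened form. Covalent capture breaks each tether on first use, before much strengthening can happen, so trying another covalent tag is unlikely to help.

**Action:** Restore the reversible handle. Where covalent capture is essential, replace maleimide on both chip and probe, or hydrolyze both in mildly alkaline buffer after coupling. Neither diagnosis nor remedy is firmly established, so include an untreated control and verify that the proteins remain folded.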